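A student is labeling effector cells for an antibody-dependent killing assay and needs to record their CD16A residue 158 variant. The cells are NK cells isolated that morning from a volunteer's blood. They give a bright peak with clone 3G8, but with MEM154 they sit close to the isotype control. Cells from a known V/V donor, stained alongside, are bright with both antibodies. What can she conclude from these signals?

Most people would read weak MEM154 as F/F. To see whether that follows, write the staining ratio, antibody divided by isotype, as:

R ≈ 1 + k × N × b.

Here k is an assay constant, N is receptors per cell, and b is binding per receptor. A low R means that N or b is small. NK-92 transfectants carry little receptor, which probably explains why even V lines can stain weakly. Her cells are primary and 3G8-bright, so N is large and b must be small. She can record the F/F phenotype.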